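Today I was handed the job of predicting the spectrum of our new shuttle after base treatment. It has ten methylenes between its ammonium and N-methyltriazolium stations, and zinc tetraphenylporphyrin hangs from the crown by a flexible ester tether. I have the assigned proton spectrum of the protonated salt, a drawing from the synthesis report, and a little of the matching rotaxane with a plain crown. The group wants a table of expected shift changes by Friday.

First I must ask what the porphyrin can reach by folding in each state. An extended drawing puts it far from the triazolium while the ring sits on the ammonium, but ten methylenes bend easily. The protonated dication is probably the more compact form, with electrostatics and stacking holding the porphyrin over the empty triazolium. The methyl therefore starts out shielded. Once base sends the crown there, the fold loosens and that shielding fades.

My N–CH₃ entry will be about +0.6 ppm, downfield. Copying the plain shuttle would count only the shielding gained from the crown and give me the wrong sign.

I also need entries that locate the ring independently. I will list roughly +1.5 ppm for the triazolium C–H, +0.7 for the neighboring CH₂, and −1.2 for the methylenes beside the ammonium.

I should mark the methyl's magnitude as tentative, and the mechanism too, since its support is mostly computational. Deprotonating our plain-crown sample in the same solvent is a cheap check, because its methyl should go upfield.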